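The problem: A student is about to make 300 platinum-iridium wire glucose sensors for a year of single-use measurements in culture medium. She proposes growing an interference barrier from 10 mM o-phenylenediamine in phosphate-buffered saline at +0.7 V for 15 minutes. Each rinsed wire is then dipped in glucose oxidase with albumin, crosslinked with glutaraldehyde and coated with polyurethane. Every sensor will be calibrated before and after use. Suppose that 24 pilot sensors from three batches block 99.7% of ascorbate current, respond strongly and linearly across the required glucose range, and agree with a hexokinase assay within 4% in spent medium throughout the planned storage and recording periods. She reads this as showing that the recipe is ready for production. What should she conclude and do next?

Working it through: Her reading holds unless a poor recipe could have produced the same pilot results, so it is worth trying to construct one.

Excellent ascorbate rejection could come from an electrode so heavily insulated that it detects almost nothing. These sensors respond strongly to glucose, however, so enough peroxide is reaching the metal. The polyurethane might also be doing some of the blocking credited to the phenylenediamine film, but she will use the complete sensor, and the division of labour between its layers does not affect her measurements.

Ascorbate is only one interferent, and a sensor could reject it while responding to other compounds released by cells. Medium could also foul the surface, consume peroxide through components such as pyruvate, or supply too little oxygen for the enzyme at high glucose. Clean buffer calibrations could hide those problems. Agreement within 4% with hexokinase in spent medium is much harder to explain away, because that assay uses different chemistry and tests the very material she cares about. Together with linearity over the required range, it leaves little room for an important error of this kind.

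The barrier could deteriorate with time, or the enzyme could lose activity, and calibration with glucose alone might conceal a growing leak to interferents. That would be my main concern if she had tested only fresh sensors. But the agreement held throughout the planned storage and recording periods, and each sensor is used once, so a year of experiments does not mean a year of continuous operation. Her calibrations before and after use will also catch individual sensors that drift.

Finally, one lucky preparation could flatter an unreliable method. Consistent performance from 24 sensors across three batches makes that unlikely. It does not promise that all 300 will work, but occasional failures are an ordinary production loss.

I am confident that she has shown the recipe is fit for this use. She should make the 300 sensors by the same procedure, in batches like the pilot ones, and start measuring with the calibration routine she already has.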